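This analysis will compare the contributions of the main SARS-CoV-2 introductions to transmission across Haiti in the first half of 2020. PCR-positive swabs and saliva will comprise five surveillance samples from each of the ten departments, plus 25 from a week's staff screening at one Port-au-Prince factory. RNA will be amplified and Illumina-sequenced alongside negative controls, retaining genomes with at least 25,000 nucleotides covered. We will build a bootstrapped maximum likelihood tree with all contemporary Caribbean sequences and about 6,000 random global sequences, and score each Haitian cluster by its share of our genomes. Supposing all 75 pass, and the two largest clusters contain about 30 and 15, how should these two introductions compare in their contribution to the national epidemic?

If this comparison turned out wrong despite clean negative controls and good coverage, I'd look at who was sampled. A third of the genomes come from one factory in one week, where positives could easily belong to a single transmission chain. Just 15 factory genomes in the larger cluster would erase its entire lead, and all 25 would leave it with only five surveillance genomes against 15. A distortion that large is quite likely, and bootstrapping cannot reveal it because the tree would be correct.

Even the remaining 50 give me pause. Five per department weights populous Ouest the same as small Nippes, so their pooled shares need not match national shares. Early genomes also differ so little that one cluster may contain several introductions.

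I therefore wouldn't conclude that one introduction contributed twice as much. My best guess is that the cluster of 30 is inflated by a workplace outbreak, and the other could be equally or more widespread. I'd keep the factory genomes in the tree but score clusters using only the 50 surveillance samples, weighted by estimated departmental infections over the sampling period, and report departments reached and date ranges. With five samples per department, the ranking may remain unresolved.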